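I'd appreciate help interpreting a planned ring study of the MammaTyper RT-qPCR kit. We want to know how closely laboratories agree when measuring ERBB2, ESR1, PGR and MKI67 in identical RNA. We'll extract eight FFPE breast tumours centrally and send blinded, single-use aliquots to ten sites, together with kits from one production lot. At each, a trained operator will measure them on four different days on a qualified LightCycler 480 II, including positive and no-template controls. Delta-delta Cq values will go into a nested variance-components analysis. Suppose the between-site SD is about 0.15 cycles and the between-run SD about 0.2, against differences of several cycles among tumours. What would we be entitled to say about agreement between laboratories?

Consider what your RNA goes through. It has already been fragmented and modified by fixation, and after central extraction it sits frozen, travels, thaws once and waits briefly before reverse transcription. A warm shipment or long bench wait could degrade it further, but purified RNA is stable when kept frozen, short amplicons tolerate damage, and reference genes cancel most shared losses. Any damage that differed among sites would already be included in your 0.15 cycles, so there is little room for it.

Each aliquot then meets enzymes and probes from the same lot. Another lot could shift the values, and a shift of a few tenths of a cycle would rival your measured variation. However, calibrator normalisation should absorb part of that, and your question is how laboratories agree on identical material. Holding the lot constant isolates that properly, so it limits the scope without undermining the result.

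You would be entitled to say that agreement is close, with site contributing no more variation than ordinary day-to-day running. Combining the two components gives an SD of 0.25 cycles, roughly 19% in relative expression. Single results from two laboratories should differ by less than about 0.7 cycles 95% of the time, or slightly more if within-run error is estimated separately. That is small against differences of several cycles among tumours, although calls near a cut-off can still flip. Report this for each marker as good inter-laboratory reproducibility of the RT-qPCR step, using centrally extracted RNA, one lot and the LightCycler 480 II.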